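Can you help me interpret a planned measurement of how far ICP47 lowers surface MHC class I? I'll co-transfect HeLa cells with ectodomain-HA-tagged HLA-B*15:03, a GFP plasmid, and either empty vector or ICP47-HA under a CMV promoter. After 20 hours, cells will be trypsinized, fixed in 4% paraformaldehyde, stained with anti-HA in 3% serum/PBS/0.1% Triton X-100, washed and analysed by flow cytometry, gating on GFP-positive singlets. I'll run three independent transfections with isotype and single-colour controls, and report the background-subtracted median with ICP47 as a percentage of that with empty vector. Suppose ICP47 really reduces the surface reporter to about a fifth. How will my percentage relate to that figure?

Let's sketch which HA epitopes the antibody can reach. We want only those outside the cell, but the staining buffer contains 0.1% Triton X-100. That is roughly 1.6 mM, several times its critical micelle concentration, and it permeabilises fixed cells within minutes. We will therefore stain internal HA too.

Now we put the reporter pools side by side. Suppose, roughly, that control cells hold 50 units on the surface and 50 inside, which is plausible 20 hours into overexpression. ICP47 takes the surface pool down to 10. Even if the internal pool stays unchanged, we read 60%. But blocking TAP leaves peptide-starved class I in the endoplasmic reticulum, so much of the missing 40 may remain inside. Degradation removes some over hours while synthesis continues, putting us at perhaps 60 to 100%.

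Then we add ICP47-HA itself. It is cytosolic and would be invisible in intact cells, but here whatever fixation retains is accessible, and only in the ICP47 sample. Just 20 units would equal the entire true surface percentage. With a CMV promoter, an amount comparable to the reporter is plausible, which could push us past 100%. Isotype subtraction removes neither contribution, because both are specific HA binding.

So we should expect a percentage far above 20%, plausibly near or above 100%, with no reliable way to convert it to surface expression. To measure the fivefold drop, we should detach gently with EDTA, stain live cells on ice without detergent, exclude dead cells with a fixable viability dye, and fix afterwards. Cells given ICP47-HA and GFP without the reporter should then stain at background. Moving ICP47 to another tag would not suffice, since Triton would still expose the internal reporter.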